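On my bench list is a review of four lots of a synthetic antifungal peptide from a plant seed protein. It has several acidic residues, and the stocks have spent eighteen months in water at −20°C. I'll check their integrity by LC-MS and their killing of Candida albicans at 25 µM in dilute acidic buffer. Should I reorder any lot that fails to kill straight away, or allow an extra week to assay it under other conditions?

Chemical breakdown is the natural fear after so long, but the LC-MS already covers that.

What remains is the assumption that a stock which doesn't work is finished. A molecule can be perfectly intact and still be switched off by a small partner acquired from water or containers. Fresh buffer needn't pull the two apart, whereas a denaturing analysis may do so and report nothing wrong.

I know that β-microseminoprotein peptides can behave like this. After storage they may not kill, even in acidic buffer without added calcium, and EDTA restores them, probably by removing trace calcium. My peptide is unrelated, and antifungal peptides don't all share that sensitivity. Its acidic residues make metal binding plausible, and no more. Still, if it happens here, I'd pay to replace good material and then store the replacement in the same way.

I'll allow the week, and use it to try a chelator before declaring any lot dead. Each failing lot gets replicate tubes at 25 µM, alone and premixed with 25 µM EDTA, beside buffer, EDTA alone and a known active sample with EDTA. Since EDTA can inhibit fungi by itself, only killing beyond the EDTA-only control counts. If there is a rescue, I'll add 0.5 mM calcium chloride to one mixture and 0.5 mM magnesium chloride to another; a calcium-specific block should return only in the first. If there is none, I'll repeat with 50 µM EDTA and its own control before reordering.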